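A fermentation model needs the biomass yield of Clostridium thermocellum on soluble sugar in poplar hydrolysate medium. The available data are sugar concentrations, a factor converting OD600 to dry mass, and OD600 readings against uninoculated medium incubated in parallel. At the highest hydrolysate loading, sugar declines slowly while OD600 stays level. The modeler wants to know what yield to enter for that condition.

Yield depends on biomass gained, so begin with what the photometer sees. Against water, a culture reads W = C + S, where C is cell turbidity and S is the liquid's absorbance. Subtracting an uninoculated blank B gives R = C + S − B. Over time:

ΔR = ΔC − Δ(B − S).

Thus ΔR measures growth only if the culture's liquid tracks the blank. Wild-type and tolerant C. thermocellum can both lighten poplar hydrolysate, increasing B − S enough even to make R negative. A level R therefore cannot establish zero yield.

To recover C, measure S directly. In a repeat run, read each mixed sample against water from time zero onward, centrifuge it, and promptly read its supernatant at equal dilution and path length. Then C = W − S, and:

Yield = k × Δ(W − S) / sugar consumed per liter,

where k is grams of dry cells per liter per OD unit.

This follows from optics, but the fading is poorly quantified, so check against washed-pellet protein and spin sterile medium to detect precipitates. Until then, leave the yield undetermined.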